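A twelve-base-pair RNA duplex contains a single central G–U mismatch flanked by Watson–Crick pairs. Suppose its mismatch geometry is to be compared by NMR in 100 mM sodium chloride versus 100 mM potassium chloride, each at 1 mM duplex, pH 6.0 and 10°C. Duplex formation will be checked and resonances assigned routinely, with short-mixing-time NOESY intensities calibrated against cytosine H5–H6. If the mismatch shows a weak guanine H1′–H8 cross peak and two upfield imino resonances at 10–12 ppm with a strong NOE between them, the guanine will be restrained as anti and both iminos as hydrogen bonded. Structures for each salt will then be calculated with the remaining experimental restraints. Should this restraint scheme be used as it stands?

A G–U wobble with an anti guanine places G H1 against U O2 and U H3 against G O6. Both imino protons bond to carbonyl oxygens, so they resonate upfield of Watson–Crick iminos, and they lie close enough to give a strong mutual NOE. The proposed observations match this geometry, and the test is whether another could reproduce them.

A syn guanine has an H1′–H8 distance of about 2.5 Å, similar to cytosine H5–H6, whereas the anti distance is about 3.7 Å. The inverse sixth-power dependence makes the anti peak roughly ten times weaker, a difference readily resolved at short mixing time. Exchange broadening could weaken a syn peak, but it would also affect the linewidths and other cross peaks examined during assignment.

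Unpaired iminos can also resonate at 10–12 ppm, and pH 6.0 and 10°C favour their detection, so the shifts alone do not establish hydrogen bonding. The strong NOE, however, requires both protons to remain close together and to survive solvent exchange during mixing. An open or extruded mismatch would not be expected to achieve this. Spin diffusion is limited by the short mixing time, and transfer through water is too diluted to create a strong, selective cross peak. A bifurcated or water-bridged pair would separate the iminos further. For an anti guanine enclosed by Watson–Crick pairs, close imino contact therefore points to the doubly bonded wobble. A hairpin with a different local environment is addressed by the duplex check.

The remaining concern is that identical restraints might conceal a salt effect. They are imposed only when the diagnostic pattern is observed, so a substantial change in pairing in either salt would be apparent beforehand. Ordinary restraint bounds still leave stacking, twist and propeller to the remaining data. Rare, transient states are not excluded, but the calculation describes the dominant conformation.

The scheme should therefore be used as it stands for each salt in which the stated pattern appears.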